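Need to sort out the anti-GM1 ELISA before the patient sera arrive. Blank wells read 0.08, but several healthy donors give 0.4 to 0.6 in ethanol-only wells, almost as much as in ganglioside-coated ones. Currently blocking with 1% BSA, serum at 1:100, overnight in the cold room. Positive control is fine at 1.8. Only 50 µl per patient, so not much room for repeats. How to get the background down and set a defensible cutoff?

With blanks at 0.08, this is most likely donor immunoglobulin sticking to the plastic or the BSA. Optimise on three sticky donors, a clean donor and your positive control before touching patient sera.

On one plate, compare your current block with 2% fatty-acid-free BSA and 1% casein, blocking for two hours and diluting serum in the same buffer, at 1:100 and 1:200. If only casein helps, suspect anti-BSA antibodies. Keep the cold incubation, wash five or six times with cold PBS, and avoid Tween, which can strip GM1. Choose the condition that lowers background while preserving a diluted, weak positive. If none does, try another plate type.

Always subtract each serum's own ethanol-only reading from its GM1 reading. Duplicates of both at 100 µl per well use just 4 µl of serum at 1:100, so IgG and IgM together take about 10 µl, leaving enough for repeats.

Fix the cutoff beforehand, separately for each isotype, using corrected values from healthy donors. The 97.5th percentile of about 120 donors is defensible. With only 30 to 50, use the mean plus three SD if the distribution allows, and call it provisional. Check specificity against other neuropathies, run a weak positive on every plate, and titrate positive or borderline samples. Report sera with persistently high background as indeterminate.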